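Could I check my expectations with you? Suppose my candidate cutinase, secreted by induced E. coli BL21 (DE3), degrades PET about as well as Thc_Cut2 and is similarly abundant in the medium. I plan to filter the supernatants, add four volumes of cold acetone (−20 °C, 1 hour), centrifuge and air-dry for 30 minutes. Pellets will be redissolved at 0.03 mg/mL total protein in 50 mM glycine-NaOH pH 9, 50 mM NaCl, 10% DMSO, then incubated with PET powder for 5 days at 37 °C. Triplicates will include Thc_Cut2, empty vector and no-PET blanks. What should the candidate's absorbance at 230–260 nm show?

Let's start with what acetone precipitation assumes. It is commonly used to prepare proteins for gels, where folding doesn't matter, whereas we need a protein that stays folded or readily refolds. Could we lose the activity here? Cutinases are compact, single-domain secreted enzymes with no cofactor to lose, and they generally tolerate solvents well. An hour in cold acetone is also a familiar way of concentrating active hydrolases. Losing even half the activity would only shrink the signal, and hiding it over five days would probably take near-total loss. That is unlikely, although a quick p-nitrophenyl butyrate assay before and after precipitation would show any unequal recovery.

Next, the absorbance method relies on soluble aromatic products in a reasonably transparent background. We should have the products, since terephthalate and its hydroxyethyl esters dissolve at pH 9 and absorb strongly near 240 nm. Our background is less ideal, because 10% DMSO absorbs heavily at the short end of the range and can obscure that peak. The products still absorb well at 260 nm, where roughly 20 µM should give about 0.1 in a 1 cm path. Protein at 0.03 mg/mL contributes only a few hundredths, and the no-PET blanks account for it along with carried-over medium and acetone. We should spin out the powder before reading so that it doesn't scatter light.

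So we expect the candidate to show clearly higher absorbance than the empty-vector and no-PET controls, roughly matching Thc_Cut2. We should see a band falling from around 240–245 nm towards 260 nm, with the most reliable comparison at 250–260 nm against the same DMSO buffer. Its absolute height will depend on the powder's crystallinity and will probably be modest at 37 °C, but both enzymes face those same conditions.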